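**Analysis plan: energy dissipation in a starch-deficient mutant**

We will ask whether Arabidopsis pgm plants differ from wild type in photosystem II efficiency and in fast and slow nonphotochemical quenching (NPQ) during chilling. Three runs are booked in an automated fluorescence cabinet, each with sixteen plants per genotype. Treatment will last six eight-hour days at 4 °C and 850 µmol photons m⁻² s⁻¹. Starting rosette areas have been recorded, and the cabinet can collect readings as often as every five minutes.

Daytime measurements will be spaced 60 minutes apart. More frequent saturating pulses can substantially inhibit plants in bright cold, despite their negligible share of the daily light. An interval chosen to resolve the kinetics could therefore create part of the decline we intend to attribute to chilling.

**Schedule check.** Because this effect has not been quantified and its threshold is uncertain, each run will include additional plants of both genotypes that receive the same cold and light but only predawn pulses. We will compare their Fv/Fm with that of the main group daily, and their ΦPSII once at the finish. A deficit in the main group will trigger a repeat at a longer interval. Faster sampling will require a full-length pilot showing no penalty at our pulse settings. Rapid kinetics will use separate plants.

**Acquisition.** Irradiance will rise stepwise, followed by an acclimation day and a warm baseline day. Fo and Fm will be taken once before each dawn. Every hourly reading of F′ and Fm′ will be followed by two minutes of darkness and a pulse for Fm″. This permits most fast relaxation while limiting the stress that longer darkness may provoke.

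**Derived traits.** We will calculate the following for each plant:

- Fv/Fm = (Fm − Fo)/Fm
- ΦPSII = (Fm′ − F′)/Fm′
- Total NPQ = Fm/Fm′ − 1
- Fast NPQ = Fm/Fm′ − Fm/Fm″
- Slow NPQ = Fm/Fm″ − 1

**Interpretation.** Fm will come from the same morning, so NPQ will exclude quenching retained overnight. Slow NPQ will be treated as a mixture of photoinhibition, zeaxanthin-related quenching and chloroplast movement. With wild type as the reference in every run, we will estimate run and genotype variance for each trait and flag comparisons as unreliable wherever run dominates.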